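If you remove one oxidant from a flower, have you changed only one thing? Repeated potassium iodide treatment clears hydrogen peroxide from Arabidopsis buds, but the petals' superoxide signal rises, and nobody knows how. Misshapen cells might reflect either change. A reagent's intended job is an incomplete account of its effects.

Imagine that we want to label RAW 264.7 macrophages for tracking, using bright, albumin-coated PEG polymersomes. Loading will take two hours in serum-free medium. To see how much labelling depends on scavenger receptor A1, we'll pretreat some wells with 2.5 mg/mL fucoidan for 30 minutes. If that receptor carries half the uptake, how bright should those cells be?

Answering "half as bright" assumes that everything else holds still, yet any second effect lands in the same reading. Fucoidan is our iodide, in logic though not in chemistry. What rises here is uptake of protein-free polymersomes, an unexplained response to saturating fucoidan that holds across their surface chemistries. Our cells could therefore be well above half brightness, even undimmed, and we would undervalue the receptor.

To interpret them, load parallel wells with bare particles, with and without fucoidan. Subtract cell-only background, and calculate treated over vehicle medians for each particle type in every replicate. Expect the bare ratio above one, and look for a coated ratio beneath it. Report both, without converting them into a receptor percentage, since the two particles may not be enhanced equally.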